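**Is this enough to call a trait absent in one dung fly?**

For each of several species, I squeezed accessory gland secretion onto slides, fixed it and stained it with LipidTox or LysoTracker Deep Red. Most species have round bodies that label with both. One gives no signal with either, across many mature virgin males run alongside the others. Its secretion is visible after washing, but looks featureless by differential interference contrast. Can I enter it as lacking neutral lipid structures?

**Accepted answer**

Yes. Negatives are doubtful when glands are stained intact, because the wall can keep dye from the lumen in some species. Those glands need opening and restaining before anyone scores an absence. You squeezed the secretion out first, so the dyes already had direct contact with it and there is nothing to puncture. The material stayed on the slide, both dyes worked in relatives, and label-free imaging agrees. Enter it as absent and report "no detectable neutral lipid structures", which leaves room for polar or finely dispersed lipid.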